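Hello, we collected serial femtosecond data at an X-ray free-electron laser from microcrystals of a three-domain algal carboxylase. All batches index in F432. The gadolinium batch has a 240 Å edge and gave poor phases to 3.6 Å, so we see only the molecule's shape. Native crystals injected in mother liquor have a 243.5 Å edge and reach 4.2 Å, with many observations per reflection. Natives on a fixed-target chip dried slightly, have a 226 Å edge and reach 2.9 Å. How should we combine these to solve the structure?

Pair the gadolinium data with the injected natives for cross-crystal averaging, using a rough mask and refining from a near-identity operator. Serial collection does not change the requirement that the molecules match. The chip crystals contracted by almost 6%, possibly moving domains in ways that one operator cannot follow, whatever their resolution. Afterwards, extract the three improved domain densities and locate each independently in the chip data by molecular replacement. Phase from the combined placements. Few examples support this ordering, so confirm that helices emerge and connect before moving to those searches.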